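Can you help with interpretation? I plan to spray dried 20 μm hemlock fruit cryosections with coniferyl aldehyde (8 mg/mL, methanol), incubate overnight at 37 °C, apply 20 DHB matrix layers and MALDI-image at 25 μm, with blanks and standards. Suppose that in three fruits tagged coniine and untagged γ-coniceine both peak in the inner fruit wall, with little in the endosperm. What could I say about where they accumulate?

The maps show where ions are recovered after preparation, so the question is whether preparation could create an inner-wall peak. Evaporation or movement deserves consideration because both alkaloids are volatile as free bases and soluble in methanol. In plant tissue, however, they should be largely protonated salts, which are much less volatile, and tagging further retains coniine. Some overnight loss is plausible, particularly of γ-coniceine, but reversing the pattern would require nearly selective emptying of the endosperm. Spraying would tend to blur a peak by roughly a pixel or a few, and is unlikely to gather both compounds into the same layer in three fruits.

Detection efficiency could also differ between tissues. Oily, protein-rich endosperm may suppress ionisation or consume reagent. Yet γ-coniceine shows the same distribution without tagging, which argues against uneven derivatisation as the cause. Suppression could affect both, but the tagged product is charged and γ-coniceine protonates readily. A difference of roughly a fewfold could distort the contrast without readily explaining a distinct band with little signal across the endosperm. A standard sprayed evenly over a section would measure this effect.

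The identity of the untagged ion is a smaller concern. Water loss from conhydrine could give the same ion as protonated γ-coniceine, near m/z 126.13. It would need to supply most of that signal to change the assignment, which is unlikely where γ-coniceine is a major alkaloid, and a conhydrine standard would show the extent of conversion.

The result would support the statement that, at the stage sampled, coniine and γ-coniceine accumulate mainly in the inner fruit wall, with comparatively little detected in the endosperm. At 25 μm, this is a tissue-level assignment that may not separate the endocarp from adjacent mesocarp. It would not establish the site of synthesis, absence from the endosperm, or the relative amounts of the two alkaloids.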